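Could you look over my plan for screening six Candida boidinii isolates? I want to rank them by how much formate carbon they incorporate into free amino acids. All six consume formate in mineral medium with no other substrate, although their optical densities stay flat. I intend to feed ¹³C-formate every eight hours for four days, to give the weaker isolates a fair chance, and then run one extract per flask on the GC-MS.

Move the main harvest to about 24 hours. In resting yeast living on formate alone, free metabolites can gain label and then lose it despite refeeding. Formate supplies little energy, so assimilation probably stalls while old, unlabelled biomass keeps supplying the pools. On day four, a good assimilator could look like a poor one.

That timing rests on limited evidence from Komagataella phaffii, so first sample two isolates at 2, 24 and 72 hours to see whether it transfers.

In the screen, assay formate at every feed. Consumption is (concentration after the last feed − concentration now)/(hours elapsed × cell density). Harvest ahead of schedule if it falls sharply, and note the different time when ranking.

Give each isolate replicate labelled and unlabelled flasks. Quench in 60% methanol near −27 °C, filter promptly, and extract with hot 75% ethanol. Rank by the decrease in M+0 fraction against controls, counting only decreases beyond analytical error and replicate variation. Favour serine and methionine fragments without the carboxyl carbon, since refixed ¹³CO₂ can label that position.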